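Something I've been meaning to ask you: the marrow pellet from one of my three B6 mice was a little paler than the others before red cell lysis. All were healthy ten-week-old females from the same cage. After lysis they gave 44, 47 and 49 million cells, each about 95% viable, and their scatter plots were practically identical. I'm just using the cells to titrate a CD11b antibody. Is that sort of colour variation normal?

Yes, that's normal. The colour of a marrow pellet before lysis mostly reflects how many red cells it contains, and that varies with how much blood remains in the bones and how they were flushed or spun out. Your yields, viability and scatter all agree, so there is no reason to treat the paler sample differently.

Go ahead with the titration, using any one of the samples or a pool of all three. Marrow suits CD11b well because it contains plenty of both bright and negative cells. Try six to eight twofold dilutions, starting at about twice the supplier's recommended amount, with Fc block, a viability dye and the cell number and volume you'll use in your experiments. A million cells in 100 µL is typical. Choose the lowest concentration at which the stain index has reached its plateau, which for CD11b is often well below the recommended amount.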